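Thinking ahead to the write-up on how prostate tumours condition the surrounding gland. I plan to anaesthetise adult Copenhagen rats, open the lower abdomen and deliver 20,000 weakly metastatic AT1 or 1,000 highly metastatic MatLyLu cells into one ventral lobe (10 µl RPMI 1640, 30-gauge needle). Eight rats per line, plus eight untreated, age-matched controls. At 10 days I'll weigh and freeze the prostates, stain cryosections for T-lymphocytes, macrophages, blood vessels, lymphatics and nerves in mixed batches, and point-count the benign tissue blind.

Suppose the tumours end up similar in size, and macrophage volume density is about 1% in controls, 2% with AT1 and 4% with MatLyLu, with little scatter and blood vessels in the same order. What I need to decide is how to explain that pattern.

My first thought is that the controls differ from the tumour groups in more than having no tumour. They also escape the laparotomy, needle and medium, and wound healing recruits macrophages and vessels. Could that produce this pattern? Both tumour groups receive the same procedure, so it cannot account for the step from 2% to 4%. It could contribute to the step from 1% to 2%, but to explain all of it, one 30-gauge puncture and 10 µl of medium would have to keep macrophages doubled across the sampled benign tissue ten days later. By then I'd expect mostly a narrow healing track, occupying little of the counted area. A small contribution seems much likelier, although only vehicle-injected rats would measure it.

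Next I wonder whether MatLyLu simply presents more tumour to the gland. The final sizes are similar, so bulk is a poor explanation. Inoculum debris also points the wrong way, since AT1 rats receive twenty times more cells yet respond less. Reaching the same size from fewer cells does imply that MatLyLu grows faster, with roughly four extra doublings if establishment is similar. That is part of its aggressive behaviour, so I'd relate the response to aggressiveness generally rather than to metastatic ability alone.

I would write that the tumours condition the surrounding benign prostate, increasing macrophage and vascular density, and that the more aggressive MatLyLu does so more strongly than AT1 at comparable size. Tumour-derived signals that recruit macrophages and promote vessel growth are the likeliest mechanism, though these stains don't show whether the macrophages drive the vascular change or whether either promotes metastasis. I'd mention that comparisons with untreated rats include any residual injection effect, and rest the main conclusion on the difference between the two identically injected groups.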